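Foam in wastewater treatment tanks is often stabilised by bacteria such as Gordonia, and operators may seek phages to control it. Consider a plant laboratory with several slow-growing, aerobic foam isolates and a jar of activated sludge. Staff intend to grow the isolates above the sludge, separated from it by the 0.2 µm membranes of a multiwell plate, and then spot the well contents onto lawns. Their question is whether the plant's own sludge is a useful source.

A quick run under the plate's loose lid could wrongly dismiss the sludge as lacking phages. Such wells lose liquid even though their floors stay in contact with the sample. Less phage is recovered from broth, and soft agar may come up blank.

The remedy is to seal each well with adhesive PCR film. Phages need no upward current to cross the membrane, and an oxygen requirement does not rule out enrichment in a closed well. Whether film works by stopping evaporation, drainage or both is unsettled. Breathable film would stop neither and should be avoided unless validated.

1. Strip the underdrain from the plate.
2. Dispense each isolate in medium containing 1 mM CaCl2, both as broth and as 0.5% agar, since agar helps some phages. Inoculate these slow growers above the 10^5 CFU/mL suited to fast ones, and note the volumes.
3. Fix the film tightly to all the rims, taking care not to press the membranes. Leave no air holes.
4. Lower the plate onto the sludge in a tray, fit the tray's lid and bind the seam with Parafilm.
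5. Incubate as the host requires. A reasonable starting point is 20 °C and 100 rpm for 68 hours.
6. Inspect the volumes. Shrinkage calls for a better seal and a repeat before any negative is believed.
7. Stir 100 µL of phage buffer into each agar well. Move all enrichments to an unused filter plate that still has its underdrain, centrifuge into a collection plate for 10 minutes at 2,000 × g, and test for plaques.

Little is known about how covers compare across species, so begin with a practice reservoir holding a known phage at 10^6 PFU/mL. Divide each well's titre by the reservoir's. A value around one in uninoculated wells demonstrates passage, while a much larger value with hosts demonstrates multiplication. Use the same check if growth under film is poor or shaking is omitted.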